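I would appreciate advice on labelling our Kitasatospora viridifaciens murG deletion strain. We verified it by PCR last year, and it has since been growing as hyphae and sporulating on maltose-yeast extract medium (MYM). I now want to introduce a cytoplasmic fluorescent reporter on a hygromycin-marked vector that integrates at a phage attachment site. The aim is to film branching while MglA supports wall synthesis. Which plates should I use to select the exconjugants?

Select them on MYM with hygromycin, as you would for any routine integration. High-sucrose L-phase medium is needed when murG is first being lost, because new deletions can be unrecoverable on MYM despite the presence of MglA. Your strain has already passed that stage and grows on MYM, and the reporter removes no further wall gene. Counterselect the donor with nalidixic acid, restreak on MYM, and verify integration and fluorescence in several isolates. Returning to sucrose would only risk wall-deficient cells in a culture meant for filming hyphae.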